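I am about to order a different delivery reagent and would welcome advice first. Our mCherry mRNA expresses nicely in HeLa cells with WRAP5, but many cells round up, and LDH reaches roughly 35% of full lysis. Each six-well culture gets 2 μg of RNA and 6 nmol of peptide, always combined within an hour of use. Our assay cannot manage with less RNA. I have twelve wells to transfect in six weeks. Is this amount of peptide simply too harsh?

It may be too harsh only while the mixture is new. Total peptide does not fix toxicity, and WRAP5 particles refrigerated for one to three months can cause little leakage while remaining active. Use your six weeks to age a batch.

1. Prepare sixteen wells' worth now to allow for checks. Dilute 32 μg of mRNA and 96 nmol of peptide to equal volumes in 5% glucose, then add the RNA to the peptide.
2. After 30 minutes, sonicate for five minutes and store the mixture at 4 °C. Hold back extra peptide and frozen RNA separately.
3. At day 30, confirm by light scattering that particles measure 50–90 nm, with polydispersity no higher than about 0.4.
4. Test them beside newly mixed particles, sharing a plate and a blot. Allow four serum-free hours, add serum to 10%, and read mCherry and LDH at 24 hours.

That check matters because the effect rests on few experiments. Keep WRAP5 if expression suffices and background-corrected release drops, preferably well under 20% of full lysis. If expression vanishes along with the leakage, suspect lost material.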